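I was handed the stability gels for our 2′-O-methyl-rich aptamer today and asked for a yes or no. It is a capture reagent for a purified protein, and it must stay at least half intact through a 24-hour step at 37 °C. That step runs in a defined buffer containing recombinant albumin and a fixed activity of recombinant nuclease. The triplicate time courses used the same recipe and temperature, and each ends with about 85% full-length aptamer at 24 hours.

The loss on these gels comes from enzyme cutting the backbone, so its rate reflects how much activity is present as well as how resistant the aptamer is. I should ask whether the activity in use could differ from the activity tested.

For a drug headed into patients, it certainly could. One person's serum may degrade a modified aptamer upwards of ten times faster than another's. In that case I would want several sera, early samples, and a clinically proven aptamer in neighbouring tubes before trusting any cutoff.

Our reagent, though, works in a defined buffer whose nuclease activity we set ourselves, and the test reproduced it. There are no donors to differ. A serum panel would describe conditions it never encounters, and the 24-hour requirement is simply the length of the step.

I will normalize each band to time zero and fit exp(−kt) as usual. Since well over half remains in every replicate, I will record the half-life as greater than 24 hours. My answer is yes.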